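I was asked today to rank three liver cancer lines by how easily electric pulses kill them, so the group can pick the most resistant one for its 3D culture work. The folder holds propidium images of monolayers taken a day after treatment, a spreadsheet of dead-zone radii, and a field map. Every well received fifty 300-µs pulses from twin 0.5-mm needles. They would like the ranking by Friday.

My ranking needs sound thresholds. A line that sheds dead cells and repopulates quickly could look resistant simply because its lesion shrank overnight. These long pulses may also have gassed the thin cathode, distorting the field in ways I can't correct.

I'll request repeats with a 1.2-mm cathode, stained at 2–4 hours, and rank by voltage times the remodeled field per volt at the thin anode's lesion border. These precautions haven't held up uniformly elsewhere, so I'll look for bubbles and check when each line's lesion peaks after resealing.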